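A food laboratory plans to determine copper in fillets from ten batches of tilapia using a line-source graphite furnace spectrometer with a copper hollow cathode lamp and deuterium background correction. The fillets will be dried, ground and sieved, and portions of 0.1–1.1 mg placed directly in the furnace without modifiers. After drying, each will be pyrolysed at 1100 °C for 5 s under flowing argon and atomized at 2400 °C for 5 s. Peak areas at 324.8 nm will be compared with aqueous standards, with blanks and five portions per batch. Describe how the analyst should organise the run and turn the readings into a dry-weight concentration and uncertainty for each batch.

I am measuring light lost at the copper line, minus the average loss across the deuterium bandpass. Would copper-free fish give a signal? It might, because phosphate can form PO, which has structured absorption nearby. But pyrolysis removes most organic matrix, and roughly 1–3 ng of copper per milligram should give an integrated absorbance of several tenths or more. A 10% bias would need a residual of several hundredths, which seems unlikely from weak molecular lines at these loads. I would inspect the peak profiles and include a fish reference material as routine confirmation.

I would dry to constant mass, run blanks and standards spanning roughly 0.2–4 ng, and choose portion masses within the verified working range. I would interleave batches, repeating a blank and check standard about every ten firings.

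For each portion, I would convert blank-corrected area to nanograms and divide by dry milligrams, giving µg/g directly. I would report each batch's five-portion mean and standard deviation, with a 95% interval of ±2.78s/√5. For overall uncertainty, I would combine s/√5 in quadrature with calibration, weighing and recovery uncertainties, then apply the appropriate coverage factor. This describes the prepared powder; variation between fish requires separately prepared fillets.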